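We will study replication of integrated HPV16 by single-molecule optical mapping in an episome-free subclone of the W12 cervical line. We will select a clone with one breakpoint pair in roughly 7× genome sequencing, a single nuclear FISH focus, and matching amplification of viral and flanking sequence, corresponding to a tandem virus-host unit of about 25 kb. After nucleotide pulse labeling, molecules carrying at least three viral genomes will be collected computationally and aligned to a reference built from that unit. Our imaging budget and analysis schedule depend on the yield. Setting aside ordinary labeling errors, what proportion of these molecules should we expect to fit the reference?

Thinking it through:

A reference built from one unit assumes that the array repeats that unit faithfully. The selection criteria were designed to identify and locate an integration, so the issue is whether they also establish its internal order.

A single FISH focus argues against dispersed integrations, and the absence of episomes removes free viral molecules as a contaminant. Neither resolves neighboring repeats. One breakpoint pair shows that the same virus-host junctions are reused, but units of different lengths can share those junctions. In particular, an extra head-to-tail viral genome creates no new junction relative to circular HPV16. A rearrangement confined to one repeat would also have only a few supporting reads at 7× coverage and could go uncalled.

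Matching viral and flanking amplification is the strongest evidence for regularity, since it argues against an array dominated by viral concatemers. It is still an approximate average, and it can conceal a minority of units with extra viral copies or altered host spacing. Tandem arrays are prone to generating such variants through recombination and replication errors.

That minority matters because a molecule fits only if all its units do. Three units span about 75 kb, and optical mapping molecules often span six or more. For illustration, if one unit in ten differs independently, about 73% of three-unit molecules and 53% of six-unit molecules will fit. At one in five, these figures fall to 51% and 26%. Requiring three viral genomes also favors stretches where viral copies lie unusually close together.

The sensible planning figure is therefore roughly half fitting end to end. That number is uncertain, and a very regular clone could do much better, but the screening does not justify assuming nearly 100%. Before fixing the imaging budget, measure the fraction in a small run, classifying the spacing between viral copies without forcing alignment to the reference.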